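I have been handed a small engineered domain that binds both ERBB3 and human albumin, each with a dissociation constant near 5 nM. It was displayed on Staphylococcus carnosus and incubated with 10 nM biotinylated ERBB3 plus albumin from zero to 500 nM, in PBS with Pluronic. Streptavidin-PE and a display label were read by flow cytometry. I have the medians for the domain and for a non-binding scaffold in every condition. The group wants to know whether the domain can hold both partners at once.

My first question is what this curve would look like without competition. With this staining, albumin at hundreds of micromolar can brighten cells that bind the target while non-binders stay at background. The evidence for that is limited, but in that range I would carry an unrelated ERBB3 binder with no albumin affinity through the whole series, because the scaffold control could not reveal a rising baseline.

This series ends at 500 nM, though, roughly a thousandth of the plasma level. That is plenty to occupy a nanomolar binding site, and far below where the brightening is a concern. I can take the baseline as flat and do the ordinary competition analysis with the controls I have.

1. I will confirm that the same single-cell gate was used throughout, that the display tag does not bind albumin, and that both partners were in excess over displayed sites.

2. I will check that the scaffold stays at background, since a rise there would suggest nonspecific staining.

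3. For each condition, I will subtract the scaffold's PE median from the domain's and divide by the domain's display level.

4. I will divide each value by the albumin-free value and plot this fraction against albumin concentration.

5. I will overlay the prediction for mutually exclusive binding, which is fraction = (T + Kt)/[T + Kt(1 + A/Ka)]. T and A are free ERBB3 and albumin, and Kt and Ka are their dissociation constants. The signal should halve at A = Ka(1 + T/Kt), about 15 nM, and be nearly gone at 500 nM.

If the points follow that curve, I will report that the partners exclude each other. If they stay level, I will confirm with labelled albumin that the displayed domain really binds it, and then report simultaneous binding. No additional reference strain is needed.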